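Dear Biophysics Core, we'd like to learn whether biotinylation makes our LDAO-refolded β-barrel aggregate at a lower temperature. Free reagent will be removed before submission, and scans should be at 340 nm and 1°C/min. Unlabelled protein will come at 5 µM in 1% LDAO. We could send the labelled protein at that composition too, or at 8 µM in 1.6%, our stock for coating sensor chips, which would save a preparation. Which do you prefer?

Dear colleagues, unreacted label is what most people worry about in this experiment, but your cleanup takes care of it.

Our concern is that the chip stock has 60% more of both ingredients. Dividing one concentration by the other makes that difference vanish on paper. It remains in the cuvette, where each ingredient exerts its own effect and the stronger effect moves the result.

For a barrel in LDAO, we would expect the detergent's benefit to exceed the cost of the additional protein. That expectation comes from just one variant, and the proposed reason, that more micelles keep unfolding molecules from meeting, is untested. If it holds for yours, the chip stock's midpoint would be pushed upward, and you might declare the label harmless when it actually promotes aggregation.

Please send both at 5 µM in 1% LDAO. Samples at the same ratio can give different midpoints, even with micelles in great surplus, so we need the actual concentrations to agree.

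As this barrel is new to us, please also include unlabelled material for two preliminary series. One should cover 5 to 25 µM protein in 1% LDAO, and the other should run proportionally from 2.5 µM in 0.5% to 20 µM in 4%. They can move the midpoint in opposite directions, so we will use both to check that your conditions lie in a linear region before we scan the pair.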